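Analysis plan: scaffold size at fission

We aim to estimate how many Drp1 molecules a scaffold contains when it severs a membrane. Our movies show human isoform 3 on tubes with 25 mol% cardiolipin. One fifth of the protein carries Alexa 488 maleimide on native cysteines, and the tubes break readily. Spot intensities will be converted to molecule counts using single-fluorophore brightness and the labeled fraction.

Counting must wait until the labeled protein is tested alone. This labeling can abolish lipid-stimulated GTPase activity and binding, leaving unlabeled Drp1 to cut while we undercount.

Alongside wild type, we will require tube binding after washing and a GTPase ratio (with cardiolipin liposomes divided by without) well above one. Failure means reimaging with a probe that passes. Candidates include BODIPY-FL iodoacetamide, which may cause aggregation, and C-terminal mEGFP, imaged 1:1 with unlabeled protein. GFP impairs either terminus and labs' results conflict, so we will verify our own preparation.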